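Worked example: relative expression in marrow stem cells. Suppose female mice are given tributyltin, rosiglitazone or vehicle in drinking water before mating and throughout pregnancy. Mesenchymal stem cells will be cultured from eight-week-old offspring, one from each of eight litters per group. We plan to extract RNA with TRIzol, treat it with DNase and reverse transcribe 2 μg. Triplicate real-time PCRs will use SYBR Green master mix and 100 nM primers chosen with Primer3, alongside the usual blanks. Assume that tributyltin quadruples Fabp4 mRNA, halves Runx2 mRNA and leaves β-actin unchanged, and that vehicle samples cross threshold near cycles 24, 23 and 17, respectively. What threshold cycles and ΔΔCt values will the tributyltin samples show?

With doubling in each cycle, four times as much template crosses threshold two cycles earlier, and half as much crosses one cycle later. A wrong result despite clean blanks would require an error that appears only when cDNA is present.

One candidate is an off-target product, since SYBR Green reports any double-stranded DNA. Primer dimers would usually appear in the no-template blank, but a misprimed cDNA product would not. If such a product contributed as much signal as Fabp4 in vehicle samples and stayed constant, a fourfold rise would read as 2.5-fold. That requires it to amplify as early as the mid-twenties, which is unlikely with designed primers at only 100 nM. A more typical artefact, emerging roughly ten cycles after the target, would contribute around 0.1% of the signal. A melt curve would usually expose a substantial second product.

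Blanks also cannot reveal imperfect amplification efficiency. At 90% efficiency, however, the shifts would be about 2.16 cycles earlier and 1.08 cycles later, differences comparable to ordinary pipetting scatter. Efficiency would have to fall to about 74% to move the Fabp4 shift by half a cycle, and nothing here suggests so poor an assay.

The ordinary calculation therefore holds. Tributyltin samples should cross threshold near cycle 22 for Fabp4, 24 for Runx2 and 17 for β-actin. For Fabp4, ΔCt falls from 7 in vehicle samples to 5, giving a ΔΔCt of −2 and a relative expression of 4. For Runx2, ΔCt rises from 6 to 7, giving a ΔΔCt of +1 and a relative expression of 0.5.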